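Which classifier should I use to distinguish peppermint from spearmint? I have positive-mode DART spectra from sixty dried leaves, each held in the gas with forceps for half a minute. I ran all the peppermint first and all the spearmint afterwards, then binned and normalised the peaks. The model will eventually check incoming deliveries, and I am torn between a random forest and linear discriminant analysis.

Check the spectra first. Like powders, bare leaves can foul the inlet, since they scorch and crumble. Your model could learn accumulating debris as a species difference.

Unless blanks exclude that, clean the interface and reacquire in random order. Fold filter paper twice into a cone, put 10 mg of leaf in its tip, clamp it shut and centre that tip in the helium stream. Start at 350 °C for 30 seconds. The paper retains crumbs and transmits analytes, with some sensitivity loss. Train either model once interspersed empty cones show no carryover.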